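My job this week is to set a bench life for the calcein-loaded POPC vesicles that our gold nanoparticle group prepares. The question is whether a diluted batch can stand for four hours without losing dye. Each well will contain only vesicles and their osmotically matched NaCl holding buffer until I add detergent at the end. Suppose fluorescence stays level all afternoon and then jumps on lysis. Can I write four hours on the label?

A flat salt-only trace shows that salt by itself releases negligible dye. It gets overinterpreted when someone also has particle wells and assigns all their leakage to the particles. With fluid phosphocholine vesicles, 10 nm citrate-stabilised gold plus NaCl gives rapid release even though each is nearly inactive separately.

Does that touch my job? My wells hold vesicles and buffer, with no gold to adsorb, aggregate or open defects. However the joint effect works, it needs particles. And my claim concerns only how well vesicles keep in this buffer, which is precisely what the trace measures.

So I will do the ordinary stability run. I will follow triplicate wells at bench temperature for four hours, with excitation at 494 nm and emission at 514 nm, then add 10% (v/v) Triton X-100 and read again after 30 minutes. The fraction lost is the rise during the wait divided by the rise from the starting value to the lysed value.

A level trace followed by a large jump means the dye stayed inside. On that result, I will label the batch as good for four hours in holding buffer.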